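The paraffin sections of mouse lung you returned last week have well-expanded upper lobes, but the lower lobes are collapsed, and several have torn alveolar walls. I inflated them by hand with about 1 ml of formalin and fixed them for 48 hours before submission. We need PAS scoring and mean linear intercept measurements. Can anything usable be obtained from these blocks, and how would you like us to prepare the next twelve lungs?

PAS scoring should be possible wherever the airway epithelium is intact, using comparable airways across animals. Mean linear intercept is unreliable in collapsed or torn areas, and even upper lobe values would be exploratory, because the inflation pressure was unknown. Deeper sections may get past cutting damage, but won't reverse collapse. Uneven syringe filling most likely caused both defects, possibly with leakage afterward.

Please prepare the next twelve as follows:

1. Open the chest without nicking the lungs, and tie a 20G cannula into the upper trachea, well above the carina so both sides fill. Avoid lavaging these lungs if possible.
2. Instill 10% neutral buffered formalin by gravity, with the reservoir surface 25 cm above the lungs. Maintain pressure for about 20 minutes, checking that every lobe expands.
3. Tie off the trachea before releasing pressure, then remove the heart and lungs together.
4. Fix in 20 volumes of formalin for 24 hours, using gauze to keep them submerged, then transfer to 70% ethanol.
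5. Submit them whole, without squeezing them into cassettes, and request 4 to 5 µm sections for PAS and H&E.

Measure fixed lung volume by displacement if you can, since intercepts depend on inflation. Practice on a spare mouse first, and analyze the two batches separately.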